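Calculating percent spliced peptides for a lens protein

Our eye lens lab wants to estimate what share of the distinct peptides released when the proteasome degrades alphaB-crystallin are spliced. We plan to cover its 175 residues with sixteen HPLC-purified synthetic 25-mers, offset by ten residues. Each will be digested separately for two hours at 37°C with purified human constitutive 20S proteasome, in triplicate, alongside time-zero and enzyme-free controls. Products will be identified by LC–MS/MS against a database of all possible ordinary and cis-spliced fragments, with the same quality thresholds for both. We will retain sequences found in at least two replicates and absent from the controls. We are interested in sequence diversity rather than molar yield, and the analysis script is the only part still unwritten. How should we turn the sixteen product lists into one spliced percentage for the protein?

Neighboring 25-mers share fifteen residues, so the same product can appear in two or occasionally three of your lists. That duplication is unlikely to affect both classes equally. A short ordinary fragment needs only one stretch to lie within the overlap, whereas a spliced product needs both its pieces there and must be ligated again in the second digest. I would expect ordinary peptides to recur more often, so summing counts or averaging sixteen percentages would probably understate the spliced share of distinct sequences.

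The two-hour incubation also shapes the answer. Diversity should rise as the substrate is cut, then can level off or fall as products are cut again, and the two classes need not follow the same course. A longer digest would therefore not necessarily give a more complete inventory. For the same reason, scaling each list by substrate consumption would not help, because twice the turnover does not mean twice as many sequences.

Before merging anything, though, which of these products would the intact protein supply? Your substrates have 32 ends, and thirty exist only because of how you divided the sequence. A fragment retaining an end needs one cut, whereas an internal fragment needs two. End fragments should therefore be plentiful partners for ligation, and they risk inflating the spliced share. Neither deduplication nor your controls would remove that bias.

After applying your replicate and control filters, map each product to its own substrate. Set aside every occurrence containing that substrate's first or last residue, whether in an ordinary peptide or in either splice partner. Also search the undigested substrates for deletion impurities and exclude products sharing their junctions, since these can appear only after digestion and so escape your controls.

Merge the remaining internal products, counting each sequence once and calling any contiguous match to crystallin ordinary. Divide distinct spliced sequences by all distinct sequences and multiply by 100. Report that as your approximation for the protein, with the terminal products listed separately.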